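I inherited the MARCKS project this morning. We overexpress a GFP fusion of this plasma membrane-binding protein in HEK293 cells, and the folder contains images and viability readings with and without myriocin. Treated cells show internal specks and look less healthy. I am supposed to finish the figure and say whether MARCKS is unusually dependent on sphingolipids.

My first instinct, like anyone's, is to add plain GFP wells. But plain GFP never has to reach a membrane. In yeast, blocking sphingolipid synthesis spares it while making harmless membrane-anchored GFP punctate and sometimes toxic. That may not hold in human cells, so I'll check. I need lipid-anchored GFP at comparable abundance, sitting harmlessly at the plasma membrane before treatment. I'll dose it identically, then compare specks and treated/untreated viability separately. If it behaves like MARCKS, I'll report a general handling defect. Only a stronger MARCKS response could suggest specificity.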